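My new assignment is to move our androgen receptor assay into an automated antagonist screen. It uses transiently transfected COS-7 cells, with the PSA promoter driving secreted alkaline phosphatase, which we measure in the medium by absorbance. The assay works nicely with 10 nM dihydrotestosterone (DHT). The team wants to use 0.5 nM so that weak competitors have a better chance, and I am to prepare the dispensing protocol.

Before programming anything, I need to know whether 0.5 nM leaves any signal to inhibit. Tight DHT binding makes it sound ample, but the promoter can demand much more. In these cells, PSA can go from nearly silent at 1 nM to strongly induced at 10 nM, and reading it through a secreted enzyme will not remove that requirement. I could end up screening the whole library against baseline.

Reports from different groups are inconsistent, so I want our own curve. I will dispense vehicle and 0.1, 0.5, 1, 2, 3, 5, 10, 30 and 100 nM onto both the PSA construct and a tandem-element version. For each, I will fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is the DHT concentration. The slope n stays free, because a slope of one cannot explain a baseline-subtracted rise exceeding tenfold over a tenfold dose step.

If the tandem version separates clearly from vehicle at 0.5 nM, I will screen with it. I will then confirm hits on PSA at a dose that demonstrably induces it.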